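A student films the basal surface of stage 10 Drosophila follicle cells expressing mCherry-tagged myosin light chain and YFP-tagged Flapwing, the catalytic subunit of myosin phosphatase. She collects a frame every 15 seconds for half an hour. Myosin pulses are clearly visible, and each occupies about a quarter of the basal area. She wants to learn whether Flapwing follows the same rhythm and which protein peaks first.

**1. The usual approach is to average each whole cell. Why does that fail?**

Phosphatase gathers at the myosin patch at the expense of the surrounding surface, leaving the mean nearly constant.

**2. Would keeping only the central three quarters help?**

It would help little. Assuming even depletion, the amplitude retained is p(1 − f)/[f(1 − p)], where p and f are the fractions of the cell covered by the patch and the enclosing mask. Here, 0.25 and 0.75 leave one ninth.

**3. What should she measure?**

She should register each cell and fix a small square inside the half-maximum contour of its brightest time-averaged medial myosin patch. No ideal size is known, so she should use the smallest giving a stable delay. She then extracts both channels from the square and the entire cell, corrects bleaching, and normalizes to the means. A local rhythm with a flat total suggests redistribution. The first nonzero-lag autocorrelation peak gives the period, and a peak in corr[myosin(t), Flapwing(t + τ)] at positive τ means Flapwing trails.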